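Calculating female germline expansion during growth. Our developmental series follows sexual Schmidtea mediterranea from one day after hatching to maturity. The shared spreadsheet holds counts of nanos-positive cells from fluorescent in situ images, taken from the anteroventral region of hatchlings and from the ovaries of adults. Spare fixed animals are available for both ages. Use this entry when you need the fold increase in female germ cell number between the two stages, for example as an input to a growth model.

Correct the hatchling baseline before dividing. Only about two fifths of its cells coexpress piwi-1, and the others are probably somatic. Most nanos-positive cells in adult ovaries are germ cells, so a baseline inflated 2.5-fold makes expansion look roughly 2.5 times smaller than it is.

1. Stain spare animals for nanos and piwi-1 in different channels, and add DAPI. The pair is needed because piwi-1 by itself also picks out neoblasts.
2. Take confocal stacks, keeping anteroventral and dorsolateral regions separate and omitting the eyes. Male hatchling counts are not inflated, so pooling would distort the correction.
3. Confirm piwi-1 in neoblasts at the working depth and in nearly all dorsolateral nanos-positive cells. A weak stain would discard real germ cells and exaggerate expansion.
4. Read the channels independently in single slices, accepting only nuclei with both signals around them. Flattened stacks can merge neighbors. Log double-positive and nanos-only cells separately for each animal.
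5. Leave klf4l out of the counting rule. Demanding it loses almost half of the female baseline, while allowing it as an alternative to nanos removes none of the excess.
6. In adults, score only within the ovaries, because ventral yolk progenitors carry all three markers.
7. For each age, calculate f as double-positive cells divided by all nanos-positive cells in the female region. If hatchlings cannot be restained, use 0.4 and mark the result as an estimate, since that value is thinly supported. Never apply it to older animals, whose cell populations differ.
8. Calculate fold increase = (mean adult nanos count × adult f) / (mean hatchling nanos count × hatchling f). This puts both ages on the same definition.
9. Bootstrap whole animals to obtain an interval, because cells from one worm are not independent observations.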